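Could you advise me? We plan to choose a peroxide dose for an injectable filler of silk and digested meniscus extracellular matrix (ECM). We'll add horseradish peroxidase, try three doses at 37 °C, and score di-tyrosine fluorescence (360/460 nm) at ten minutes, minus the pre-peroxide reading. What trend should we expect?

Your score assumes that everything else glowing in the well stays constant. Detectors pool overlapping signals, so background gets counted as product. Bacterial spores almost lacking dipicolinic acid can seem full of it because other material absorbs the same ultraviolet light.

Your extra contributor is ECM, which happens to dim for about ten minutes once both reagents are present, and more with more peroxide. Scores may therefore run low, penalising your highest dose most. A no-peroxide control would miss this too.

At each dose, run ECM alone and silk alone with both reagents, reading at least every five minutes until they level off. Zero ECM at its minimum and report the drop separately. Zero silk and blends before peroxide. Then compare each blend with its components' sum, allowing that they may not add up.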